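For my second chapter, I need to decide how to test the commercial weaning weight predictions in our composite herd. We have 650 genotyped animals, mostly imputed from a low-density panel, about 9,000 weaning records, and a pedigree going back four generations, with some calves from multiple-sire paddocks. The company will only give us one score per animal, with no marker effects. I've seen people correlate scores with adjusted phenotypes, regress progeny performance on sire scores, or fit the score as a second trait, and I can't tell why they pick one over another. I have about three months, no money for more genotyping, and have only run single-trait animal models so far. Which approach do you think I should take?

I'd fit the score as a second trait alongside weaning weight. Its genetic correlation with direct weaning weight estimates accuracy, and the model uses records from ungenotyped relatives while separating direct from maternal effects. It needs only one score per animal and is manageable in three months.

People mostly choose according to their data. Correlating scores with adjusted phenotypes, then dividing by the square root of heritability, is quick but uses only animals with both. Progeny regression is best with dozens of scored sires with good progeny groups, and your multiple-sire calves would drop out.

First ask the company whether any of your herd's weights contributed to the scores, because that would inflate accuracy under all three methods. If so, request earlier scores or validate on later calves.

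Spend the first month on a single-trait model with contemporary group, sex, calf age, dam age, and breed fractions and heterosis if known, plus random direct, maternal genetic and maternal permanent environmental effects. Leave multiple-sire calves' sires unknown, unless the company can assign them from existing genotypes. Calculate the simple correlation now as a cross-check.

In month two, first fit the score alone with a mean, the breed fractions, an animal effect and a residual. Its heritability is 1 in theory, but imputation and pedigree errors can pull it well below that. If it is clearly lower, check parentage, sample identity and imputation quality.

Then fit both traits in BLUPF90, WOMBAT or ASReml, starting from your single-trait variances, with the score's residual starting at no less than 5% of its variance. Estimate both residual variances and, if animals have both records, the residual covariance, since forcing errors into the genetic terms can bias accuracy either way. Only if the score's residual converges to zero should you fix it at about 1% of the score variance, with zero residual covariance. Expect a standard error of very roughly 0.1 on the correlation, report the score's heritability with it, and rerun without the multiple-sire calves to check sensitivity. That leaves a month to write.

If the model won't settle, report the simple correlation and fit the score as a covariate in your single-trait model. That slope is worth reporting anyway, because it shows whether predicted differences are the right size. For an animal's own weight, expect 1 if scores are breeding values and 2 if they are EPDs.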